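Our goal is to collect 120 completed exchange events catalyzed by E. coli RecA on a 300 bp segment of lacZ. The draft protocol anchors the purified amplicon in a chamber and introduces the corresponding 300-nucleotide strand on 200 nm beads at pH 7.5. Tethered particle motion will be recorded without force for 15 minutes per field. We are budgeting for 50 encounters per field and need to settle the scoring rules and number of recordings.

The share of encounters that become stable tethers depends strongly on the target's ends. At pH 7.5 it is close to zero for a short, fully paired duplex, but about 10–20% when complementary single-stranded tails flank the duplex. Filming the unmodified amplicon for longer would achieve little.

The target will instead be a gel-purified hybrid of the 5′-anchored 300-mer and a 226-mer covering its center. This leaves two 37-nucleotide tails that can pair with the incoming strand.

Every bead pause exceeding 200 ms will be an encounter. A bead remaining after washing will be a stable tether, and it will be a product only if its motion matches a 300 bp duplex standard.

The number of fields is desired products / (encounters per field × efficiency × product fraction). With starting values, 120 / (50 × 0.15 × 0.65) rounds up to 25. Those fractions are not widely validated, so our first recordings will replace them.

Reactions with ADP, unrelated DNA or no RecA should retain only about 1–3% of encounters. Release of beads attached to the outgoing strand will provide separate evidence of displacement.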